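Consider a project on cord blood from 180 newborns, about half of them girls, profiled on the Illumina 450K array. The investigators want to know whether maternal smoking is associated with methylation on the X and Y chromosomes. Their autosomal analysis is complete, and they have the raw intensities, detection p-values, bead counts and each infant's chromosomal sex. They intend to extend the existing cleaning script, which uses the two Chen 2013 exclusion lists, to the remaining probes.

Before extending the script, establish which chromosomes its lists cover. The Chen 2013 polymorphic list contains no X or Y probes, although its cross-reactive companion covers both. Scaling the array-wide exclusion rate suggests that over a thousand X probes will go as polymorphic. In fact none will, and genotype differences between infants could then pass for methylation differences.

1. Join each candidate list to the array manifest by probe ID and count unique probes per chromosome. This is the decisive step. Read a zero on X as missing coverage. A Y count below ten is usual and may be correct.

2. Select a recent polymorphism annotation that does have X entries, ideally one considering each probe's last five bases and extension site. At a minor allele frequency above 1%, expect to remove roughly 150–180 X probes, or 1–2%. Lists define polymorphism differently, so this does not establish how many are truly affected. If the infants' ancestries are poorly represented in the reference, also inspect fluorescence intensities for genetic artifacts.

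3. Count the cross-reactive list separately. It should flag roughly 800–1,300 probes on X and 115–175 on Y.

4. Judge Y detection p-values and variability only in infants with a Y chromosome. The others measure background, so pooling would discard most Y probes. Bead counts and X detection can be assessed in everyone together.

5. If promoter methylation will be used to infer X inactivation, consider dropping repetitive elements and cancer-testis gene promoters, the latter being typically methylated whatever their inactivation status. Verify alignment specificity for hits in retained repeats or the X-transposed region.

6. Tabulate losses by chromosome after each step, and investigate unexpected zeros or near-total losses. Report every list's reference version, frequency threshold and actual removals. If the only polymorphic list applied lacked X entries, state that X remains unfiltered for polymorphisms.

The autosomal filtering needs no change.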